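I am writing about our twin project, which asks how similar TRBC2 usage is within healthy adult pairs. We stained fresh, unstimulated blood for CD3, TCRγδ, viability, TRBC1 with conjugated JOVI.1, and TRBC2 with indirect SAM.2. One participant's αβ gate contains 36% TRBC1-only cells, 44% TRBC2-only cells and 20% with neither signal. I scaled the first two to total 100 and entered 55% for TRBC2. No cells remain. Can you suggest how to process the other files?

Put the unstained 20% back into your denominator. Healthy αβ cells rarely lack both chains, so most are probably TRBC2+ cells that SAM.2 missed. Your scaling drops them, and donor-dependent losses could distort the resemblance between twins.

With no material left, use this fallback:

1. Select living, single CD3+TCRγδ− lymphocytes in each file.
2. Review your controls for weakened JOVI.1 staining or secondary cross-binding. Accept only files with two clean TRBC1 peaks.
3. Divide the peaks at their valley and compute 100 × TRBC1-negative cells / all αβ cells. If this participant's file qualifies, the answer is 64%.
4. Label the values as inferred. They omit the 1–2% of cells bearing both chains, and overlooked TRBC1+ or γδ cells raise them.

This estimate lacks sequencing confirmation, and SAM.2 performs better in some laboratories than others. Check both on a few new donors co-stained with JOVI.1 and JX1.1 or KFNM. Use validated dual staining for future collections, especially from patients, where receptor loss and false dim subsets make inference unreliable.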